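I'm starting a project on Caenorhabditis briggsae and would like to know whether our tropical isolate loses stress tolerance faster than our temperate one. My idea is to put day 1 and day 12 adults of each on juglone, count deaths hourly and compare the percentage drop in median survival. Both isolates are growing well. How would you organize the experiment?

Give each isolate its own age curve first, because your percentage assumes that day 1 is the maximum. In C. elegans, acute juglone resistance can crest near day 3, and day 1 adults can fare worse than day 12 adults. If your isolates crest at different ages, a difference in maturation could pass for a difference in aging. That pattern comes from one laboratory, other labs' early trends are mixed, and C. briggsae may behave differently.

Pilot a dose that spreads deaths over several hours. Then stagger cohorts to reach days 1, 3, 5, 8 and 12 together, timed from each isolate's final molt. Use one fresh plate batch, control internal hatching identically, and collect at least three biological replicates of twenty animals per age and isolate.

For each isolate, report the peak age and 100 × (peak median − day 12 median) ÷ peak median.

Finally, repeat with paraquat and with heat, which requires no uptake. An early gain could reflect reduced intake or stronger defenses, and juglone survival alone cannot distinguish them.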